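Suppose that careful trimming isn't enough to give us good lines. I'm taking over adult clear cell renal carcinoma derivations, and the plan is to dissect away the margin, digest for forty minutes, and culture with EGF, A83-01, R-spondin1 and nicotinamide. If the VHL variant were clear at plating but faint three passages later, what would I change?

Trimming acts once, whereas the medium acts at every division. A small unwanted minority with a growth advantage can eventually undo even a good purification.

A fading variant would suggest that residual normal epithelium is gaining ground, and that I'm losing the tumour. Our recipe could be assisting it, since normal kidney profits from A83-01 and R-spondin1, while these carcinomas generally do without them. That difference is unexplained, and their mutations wouldn't have led me to it.

I'd replate the earliest material without those two supplements. EGF stays, at 50 ng/mL, because most of these tumours need it despite losing VHL. I'd confirm the choices by dropping one factor at a time from tumour and normal cultures, comparing two-week counts with full medium. Then I'd follow the variant and 3p loss through several passages in the reduced recipe, where both should hold steady if it is working.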